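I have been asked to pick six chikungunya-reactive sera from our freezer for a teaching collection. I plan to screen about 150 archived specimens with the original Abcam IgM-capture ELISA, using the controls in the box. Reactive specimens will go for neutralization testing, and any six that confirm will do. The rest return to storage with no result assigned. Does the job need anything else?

This kit gives me a moment's pause. Its positive and cutoff controls develop colour even without antigen or detection antibody, so a lot with weak detection antibody can produce a valid plate on which true positives read negative. If I were ruling out infection or counting cases, I would need an independent chikungunya IgM serum on each plate, plus a lot check with positives of varied strength.

But what will I conclude from a negative here? Nothing at all. That tube goes back in the freezer with no result attached. A serum enters the collection only by reacting in the ELISA and then confirming by neutralization, and lost sensitivity cannot put a wrong serum through those two steps. Nor do my six have to represent the archive. At worst I would come up short, which I could hardly fail to notice.

I will run the screen according to the insert, accept plates on the supplied controls, and keep the first six reactive sera that confirm.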